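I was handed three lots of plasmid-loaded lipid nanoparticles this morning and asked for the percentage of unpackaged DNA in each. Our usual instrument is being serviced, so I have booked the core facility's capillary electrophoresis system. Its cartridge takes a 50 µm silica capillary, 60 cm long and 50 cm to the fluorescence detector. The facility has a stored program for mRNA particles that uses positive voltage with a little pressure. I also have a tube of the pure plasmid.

The stored program is tempting, but its success with mRNA does not carry over. Intact DNA particles pick up stain and travel with free plasmid under positive voltage and pressure. Their mobilities will be just as similar in this cartridge. I could count particles as free DNA, or see no separate peak and wrongly pass every lot.

What I need above all is suppressed electroosmotic flow and reversed polarity, which should put the plasmid well in front. The starting point for a 40 cm capillary is −10 kV with 0.6 psi. Keeping the same field and pressure gradient over 60 cm means −15 kV with 0.9 psi.

1. I will replace the NaOH rinse with dynamic neutral coating solution, extending the usual minute to allow for the longer capillary.
2. I will fill with 25 mM Tris, pH 8.0, containing 1:10,000 SYBR Green.
3. Each sample gets 10% by volume of 1:100 dye. Injecting at 1 psi for 15 seconds should match the usual 10-second plug.
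4. I will run at −15 kV and 0.9 psi forward, exciting at 488 nm and reading at 520 nm. If the peaks crowd together, I will vary the voltage-to-pressure ratio.
5. I will spike intact particles with plasmid and look for proportional growth of the first peak.
6. For total DNA, I will treat aliquots with 10–50% propanol for ten minutes at room temperature before staining, choosing a level where the shift into that peak plateaus.
7. I will read intact and disrupted aliquots against matrix-matched standards, correct for dilution, and report 100 × free / total. Raw area shares would exaggerate free DNA because packaged DNA is dimmer.

The approach has little validation, and my scaled settings are only a calculation. I need to check recovery, linearity and detection limits here, and mention that external DNA–lipid complexes may count as free.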